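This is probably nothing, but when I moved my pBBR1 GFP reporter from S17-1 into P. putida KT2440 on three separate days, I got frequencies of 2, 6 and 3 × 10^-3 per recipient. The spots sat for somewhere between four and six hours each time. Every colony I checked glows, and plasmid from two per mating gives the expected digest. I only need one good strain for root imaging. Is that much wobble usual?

Yes, that is entirely usual. A threefold spread between days is good agreement for spot matings, and the difference between four and six hours could account for much of it, along with culture age and ordinary plating error. With glowing colonies and correct digests from all three matings, you have no reason to repeat anything.

I would get the imaging strain ready like this:

1. Take two or three of the digest-verified clones and streak each twice to single colonies. Use cetrimide agar or M9 with citrate, plus the plasmid's antibiotic, to leave behind any S17-1, which can also glow.

2. Freeze them straight away in 15 to 20% glycerol at −80 °C, and start each experiment from a fresh streak.

3. Choose one that grows about as well as the parent and is evenly fluorescent from cell to cell. Keep the others as spares.

4. Check retention without antibiotic, since you probably won't be selecting on the plant. Run a pilot for the length of your experiment, plate cells recovered from the roots on nonselective agar, and score about 100 colonies for GFP. Around 90% or better is ample for most imaging.

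5. Include uninoculated roots and roots with untagged KT2440 in that pilot, so you can set your exposure against the real background.

For inoculation, wash the cells in 10 mM magnesium sulfate to remove medium and antibiotic. An OD600 of 0.01 to 0.1 is a reasonable starting range for dipping seedlings. KT2440 makes fluorescent pyoverdine when short of iron, so use 488 nm excitation with a narrow GFP emission window and keep iron in the plant medium.

The plasmid will probably serve well for experiments lasting a few days. If the pilot shows substantial loss, or you later want to follow colonisation for weeks, a chromosomal mini-Tn7 GFP tag is more stable, though usually dimmer.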